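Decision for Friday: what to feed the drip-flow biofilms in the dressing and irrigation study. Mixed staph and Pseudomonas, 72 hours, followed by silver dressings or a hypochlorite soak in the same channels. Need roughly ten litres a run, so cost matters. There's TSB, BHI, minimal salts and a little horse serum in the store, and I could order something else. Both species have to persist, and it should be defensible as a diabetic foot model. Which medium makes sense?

I'd use 10% strength TSB with 5% adult bovine serum, restoring the salt to physiological levels. For ten litres, that is 30 g TSB powder, about 80 g NaCl and 500 mL serum, added after autoclaving and cooling. Serum makes it defensible as a simplified wound model, and about 10 mM glucose adds a diabetic element. If that costs too much, substitute 2 to 3 g/L BSA.

Pseudomonas tends to take over, so establish the staph 6 to 24 hours earlier and add Pseudomonas at about 1:100. Pilot one channel with your horse serum, checking both species on selective agars at 72 hours.

For treatment, switch to a small volume of 50% serum in saline, because protein and chloride limit silver, and too light an organic load would flatter hypochlorite. Drain channels consistently before soaking, since peptides in leftover TSB also consume chlorine. Matching exudate's protein content may not match its chlorine demand, so report the load's composition and measure free chlorine after the soak.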